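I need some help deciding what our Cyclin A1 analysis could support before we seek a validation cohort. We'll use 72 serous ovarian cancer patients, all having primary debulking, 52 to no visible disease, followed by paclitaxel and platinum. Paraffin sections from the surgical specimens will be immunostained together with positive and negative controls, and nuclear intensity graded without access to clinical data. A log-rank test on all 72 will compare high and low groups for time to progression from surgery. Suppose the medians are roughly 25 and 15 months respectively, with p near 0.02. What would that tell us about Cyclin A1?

Residual disease strongly predicts progression, so I'd first ask whether the 20 incompletely resected patients could create that gap. Suppose residual disease roughly doubles the hazard. Your medians imply a hazard ratio of roughly 1.7, and with similarly sized groups, virtually all 20 would have to fall in the low group to approach that. A typical chance imbalance, around ten percentage points, would shift the medians by only a month or two. Nothing here suggests such extreme sorting: the tissue predates chemotherapy, treatment is uniform, and scoring is blinded. Pooling the patients is reasonable, and your usual baseline table will show the split.

The result would be moderate evidence that high nuclear Cyclin A1 is associated with longer time to progression, by about ten months at the median, in serous ovarian cancer treated with debulking, paclitaxel and platinum. With 72 patients, the size of that difference will be imprecise, but it would support Cyclin A1 as a candidate marker of favorable outcome and justify seeking your validation cohort.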